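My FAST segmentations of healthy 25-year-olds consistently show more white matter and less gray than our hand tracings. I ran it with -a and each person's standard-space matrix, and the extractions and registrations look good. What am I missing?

My first suspect is -a itself. It initializes FAST from blurry MNI tissue priors, which can shift the starting intensity estimates and leave gray labeled as white, even in well-registered young adults. Healthy young brains with decent contrast rarely need it. Rerun three to five traced cases without -a, and without -P if present, since that keeps the priors active throughout. If agreement improves, drop the MNI priors for everyone.

Check the matrix direction too. FAST expects standard-to-input, whereas the usual FLIRT registration gives input-to-standard, so a perfect-looking registration can still supply misplaced priors. If yours is backward, invert it with convert_xfm -omat std2native.mat -inverse native2std.mat and add that run to the comparison.

If the gap survives, overlay the results on your tracings. Disagreement in the thalamus and putamen reflects FAST's tendency to call bright deep gray matter white, so use FIRST for those structures. Broad regional patches suggest residual bias field, which N4 correction beforehand should help. A thin rim along the whole boundary suggests that your tracers and FAST divide mixed voxels differently. Calculate volumes from the partial volume maps (mean times volume from fslstats -M -V), over the same anatomy you traced.

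Age-matched priors may improve gray matter agreement further. Average prior-free segmentations on a cohort template, since your current maps would pass on any MNI bias. Supply them with -A and -a, keep them active with -P, and check against traced cases left out of the average.

A small, steady offset is usually tolerable for group comparisons if you report it. If absolute volumes matter, test SPM or FreeSurfer against the same tracings.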